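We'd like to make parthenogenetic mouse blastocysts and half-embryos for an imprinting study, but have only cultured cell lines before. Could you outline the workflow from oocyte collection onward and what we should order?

I'd make diploid parthenotes by strontium activation with cytochalasin B, then split some at the 2-cell stage. Arrange animal approval and a few sessions with your transgenic core first, since moving embryos is the hardest new skill.

Order B6D2F1 females aged 6 to 10 weeks, PMSG, hCG, M2, KSOM with amino acids, calcium-free CZB, hyaluronidase, strontium chloride, cytochalasin B, acid Tyrode's, calcium- and magnesium-free PBS, BSA and embryo-tested oil. Add a single-step human IVF medium such as SAGE 1-Step, because split parthenotes can fail in KSOM even when intact parthenotes and fertilized halves grow. You also need a stereomicroscope with a warm stage, fine forceps, dishes, round-bottomed 96-well plates and an embryo pipettor with roughly 100 µm tips. Equilibrate 20 µL culture drops under oil overnight at 37°C in 5% CO2.

Inject 5 IU PMSG, then 5 IU hCG 48 hours later. Collect oocytes from the oviducts 14 to 16 hours afterward, strip the cumulus briefly in 0.3 mg/mL hyaluronidase in M2, and wash. Activate for about five hours in calcium-free CZB with 10 mM strontium and 5 µg/mL cytochalasin B, which retains the second polar body's chromosomes. If strontium fails, try 7% ethanol for five minutes followed by cytochalasin. Wash thoroughly and culture those with two pronuclei and no second polar body in KSOM. Most should form blastocysts about four days after activation.

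For halves, dissolve the zona of early 2-cell embryos in acid Tyrode's, washing as soon as it disappears. After 5 to 10 minutes in the PBS with BSA, pipette the blastomeres apart and culture them singly so they cannot reaggregate, in 75 µL of the IVF medium per well for 72 hours at 6% CO2. Expect smaller blastocysts and lower yields, and get intact parthenotes working first. The best medium may vary between labs, so try about 25 split parthenotes in each of two media and plan mouse numbers from their yield.

For imprinting, include stage-matched fertilized controls, both intact and split, and use your chosen medium for all groups, because culture itself can disturb imprints. These controls require males or sperm for IVF. Remove all cumulus cells and, before extraction, the zona and polar bodies to limit maternal contamination. Snrpn is a useful check, since its control region should be almost fully methylated in parthenotes and about half methylated in fertilized embryos.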